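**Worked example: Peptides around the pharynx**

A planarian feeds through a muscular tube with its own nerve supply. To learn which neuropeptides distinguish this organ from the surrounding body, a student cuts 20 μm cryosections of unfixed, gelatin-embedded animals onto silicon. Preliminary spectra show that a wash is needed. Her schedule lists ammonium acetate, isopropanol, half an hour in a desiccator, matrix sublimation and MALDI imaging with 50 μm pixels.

The half hour in the desiccator exposes soft, unfixed tissue to receding menisci. It can crack, distorting anatomy even at this pixel size, and blowing nitrogen does no better. She should instead move the sections, still wet, into isopropanol in a critical point dryer. Flushing with liquid CO₂, holding for 4 min above 1200 psi and 31 °C, and venting slowly from a warm chamber dries them without a meniscus, leaving neuropeptides detectable in place. The benefit is unquantified, so she should inspect the pharynx before washing and after drying.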